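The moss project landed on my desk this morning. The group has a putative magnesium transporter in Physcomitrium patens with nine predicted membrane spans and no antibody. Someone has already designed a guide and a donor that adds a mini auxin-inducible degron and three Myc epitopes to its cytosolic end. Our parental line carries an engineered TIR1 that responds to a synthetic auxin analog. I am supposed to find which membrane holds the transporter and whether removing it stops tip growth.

What this needs most is a second donor carrying only the Myc epitopes. A degron can leave the bulk of a multipass protein in the ER or Golgi, even at an end where small tags are harmless. The moss might look perfect because enough protein gets through, and I would confidently name the wrong membrane. Picking more transformants or fractionating that fusion would give me the same wrong answer.

First, I'll make both knock-ins together, sharing the guide, arms, linker, untranslated region and parent.

Second, I'll take the location from the Myc-only plants, using markers for the candidate membranes. I'll include dividing and nondividing cells in case residence is brief.

Third, I'll put untreated degron plants through the same imaging, with ER and Golgi markers. After subtracting background, I'll calculate each compartment's share as signal inside its mask divided by whole-cell signal. A difference counts if it exceeds variation among independent clones. Longer exposures may uncover a weak pool at the destination.

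Fourth, both go on one blot. Once I allow for tag mass, a changed balance of full-length and shorter bands would suggest altered processing.

Fifth, if the two disagree, I'll lean toward Myc alone and test that answer by tagging elsewhere or by mass spectrometry of fractions from untagged moss. That matters especially if Myc alone also marks the ER or Golgi.

Sixth, I can retain a misrouted degron line for the growth experiment if it is normal untreated, loses the protein efficiently and is rescued by a copy lacking the degron. I'll confirm the phenotype with RNA silencing. Failing those conditions, I'll relocate the degron or switch systems.

Finally, magnesium measurements will include uninduced degron plants and analog-treated parents, since healthy appearance can hide chemical changes.

This concern rests on one protein in another organism. My paired images will tell me whether it applies in moss.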